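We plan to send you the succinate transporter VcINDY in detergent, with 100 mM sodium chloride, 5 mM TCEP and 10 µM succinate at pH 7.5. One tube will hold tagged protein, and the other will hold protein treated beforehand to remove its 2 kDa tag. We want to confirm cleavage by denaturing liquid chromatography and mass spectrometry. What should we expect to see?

Your buffer has an additive that shares the substrate's binding groups and is far more plentiful, which lets weak binding count. Indeed, TCEP has three carboxylates, and at 5 mM it can stop this protein transporting succinate, probably by occupying its site.

To mislead you, though, that would have to affect the quantity being measured. We will unfold the protein and separate it from small molecules, so the chain will have the same mass whatever was sitting in the site.

Send both tubes in the buffer you describe. Complete cleavage should give a species about 2 kDa lighter than the tagged control, while partial cleavage should give both masses.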